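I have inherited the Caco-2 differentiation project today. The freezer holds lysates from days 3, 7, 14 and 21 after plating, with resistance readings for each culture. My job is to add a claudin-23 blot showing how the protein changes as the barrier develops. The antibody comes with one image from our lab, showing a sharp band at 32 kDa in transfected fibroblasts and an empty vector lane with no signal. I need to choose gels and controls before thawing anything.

Ordinarily I would line up my samples with the transfectant and measure whatever sits at 32 kDa, but that could miss the native protein entirely. Claudins associate with each other in epithelia, and SDS does not always separate them. The fibroblast image tells me that the antibody recognizes claudin-23. It cannot tell me where the Caco-2 band belongs.

Where should I look, then? In the colonic line T84, the endogenous protein can migrate around 130 kDa. I will pencil that in, with 32 kDa marked as the monomer. That precedent is thin and Caco-2 may differ, so I need a gradient gel, a transfer that works from about 15 to 250 kDa, and an image of the uncut blot.

How will I recognize the right band? It has to depend on CLDN23 expression. I will grow Caco-2 cells carrying two separate shRNAs alongside a non-silencing control, and accept any band that both hairpins reduce. Junctional staining should fade in parallel cultures. A band unmoved by effective silencing is probably background, even at exactly 32 kDa. I can check cross-reactivity separately by expressing related claudins one at a time in claudin-null cells.

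What could mislead me? Expression climbs as intestinal cells mature, so a slow-growing knockdown could look depleted merely because it lags. All validation cultures must be equally confluent and differentiated. Only the time course should vary in age.

After that I can quantify the accepted bands against total protein across the four days, recording their apparent sizes, the lysis buffer, the reductant and the heating step.

A validated band at 130 kDa would amount to roughly four monomers, since 130/32 is close to four. Mixed composition or odd migration could upset that count, so my legend would say only that it is knockdown-sensitive and consistent with an SDS-stable oligomer.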